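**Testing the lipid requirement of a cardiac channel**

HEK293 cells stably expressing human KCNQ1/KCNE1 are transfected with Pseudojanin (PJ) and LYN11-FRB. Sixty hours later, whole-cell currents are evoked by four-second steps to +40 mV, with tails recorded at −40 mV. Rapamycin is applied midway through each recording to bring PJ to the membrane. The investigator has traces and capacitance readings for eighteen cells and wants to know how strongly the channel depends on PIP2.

The natural first move is to express each cell's final current as a fraction of its initial current. This treats PJ as idle until recruited, but it is active throughout expression. PJ alone can take away about half of this current, and PJ with anchor nearly all of it. A highly sensitive channel can therefore appear unresponsive. Some laboratories do use recruitment successfully with KCNQ channels, so establish what happens in your system.

The essential control is phosphatase-dead PJ plus anchor. Record it alongside PJ plus anchor, PJ alone and channel-only cells, all without rapamycin, two minutes after break-in. Collect 10–25 cells per group, identifying expression by fluorescence. Set no minimum current, since that would exclude the strongest effects.

Divide end-of-pulse and peak tail amplitudes by capacitance. For each voltage, basal inhibition is 1 − (mean test density / mean dead-control density). Confirm also that dead controls resemble channel-only cells.

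Where baselines are equal, compare rapamycin responses with time-matched dead controls. Where PJ has lowered the baseline, present that reduction as a result, and state that any further response applies only to the current that escaped it.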